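This method is for CT-guided coaxial biopsy of a lung lesion that could be cancer. Sending only cores to pathology misses roughly one cancer in ten in mostly solid lesions. Adding a cell block, made from material aspirated after coring, recovers about half of those misses. About a third of the recovered cancers have cores that read as benign, so an adequate core is no reason to skip it.

Cores remain the main specimen, since a cell block alone misses about three cancers in ten. The two samples fail partly in different patients, probably because the aspirate can collect tumor cells when cores are scant or off target. Suction may reach cells that cutting does not, or any further sample might do as well.

One way to collect both specimens is to take two or three cores with an 18- or 20-gauge needle through a matching 17- or 19-gauge introducer. Then remove the biopsy gun, attach a 10 mL syringe to the introducer, and aspirate before withdrawing. This needs no additional needle.

Put part of the aspirate in 10% formalin for the cell block, and count malignancy in either specimen as positive. The pair still misses about one cancer in twenty, so pursue a suspicious lesion even when both are negative.

When infection is possible, keep some aspirate sterile and unfixed for both tuberculosis PCR and mycobacterial/fungal culture, and request organism stains on the cores. Where tuberculosis is common, PCR and culture together detect more of it than either alone. Agree on minimum volumes with both laboratories so that the split leaves enough for each.

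The gain in cancer detection holds for mostly solid lesions sampled by experienced operators with on-site cytology. For ground-glass lesions, other needle systems or services without on-site cytology, make the cell block anyway, as it is a cheap precaution. Skip the aspiration if the patient becomes unstable.

Cores alone are reasonable where follow-up shows that they rarely miss, or that an extra core recovers as many cancers. To find out while using the cell block, report it and any extra core separately, and follow negative biopsies to a final diagnosis. Count the confirmed cancers that the routine cores miss and how many each added sample recovers, remembering that a hundred biopsies give too few misses to show that the two are equivalent.

By default, take the cores, aspirate afterward, and send part of the aspirate for a cell block even when the cores look good.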